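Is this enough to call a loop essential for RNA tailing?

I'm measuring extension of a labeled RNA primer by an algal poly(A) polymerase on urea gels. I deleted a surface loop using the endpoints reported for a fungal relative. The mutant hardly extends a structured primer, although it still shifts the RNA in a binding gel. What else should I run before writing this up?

The customary control is an easier primer, but activity there cannot distinguish losing the loop from losing one RNA-contacting residue at its edge. Either could hurt only difficult substrates.

Check both endpoints against an RNA-bound homolog structure, or look for conserved arginines and lysines there. Then delete only the loop's interior, separately return just the suspect residue to your existing mutant, and change that residue to alanine in wild type. Compare them over a thousandfold enzyme range. Two active deletions plus a weak point mutant mean the edge residue explains your gel.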